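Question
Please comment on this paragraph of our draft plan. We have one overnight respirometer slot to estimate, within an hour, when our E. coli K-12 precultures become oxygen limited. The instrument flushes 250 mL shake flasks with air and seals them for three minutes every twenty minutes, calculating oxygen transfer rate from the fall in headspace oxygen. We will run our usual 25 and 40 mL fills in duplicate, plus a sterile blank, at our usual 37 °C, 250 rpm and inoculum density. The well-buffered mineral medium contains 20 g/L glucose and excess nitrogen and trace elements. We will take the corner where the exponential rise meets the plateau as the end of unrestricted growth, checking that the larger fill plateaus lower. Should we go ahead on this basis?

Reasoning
A plateau in oxygen transfer is what I would expect from oxygen limitation, but what else could draw that curve? Glucose might run out first. Using typical E. coli figures, though, 20 g/L supports around 8 to 10 g/L of dry biomass, whereas flasks like these should reach their transfer limit at roughly 2 to 4 g/L. There should be plenty of sugar at the corner, and exhaustion would give a sharp fall anyway.

A shortage of another nutrient could give a convincing plateau, and acidification could bend the curve over. The excess nitrogen and trace elements and the strong buffer make both unlikely that early. More decisively, a ceiling set by the medium should give about the same rate per litre at both fills. A ceiling set by gas transfer should be lower at 40 mL, by roughly 30 percent on ordinary shake flask scaling. The planned comparison already separates these explanations, and duplicates should resolve a gap that large.

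Could the measurement itself bring on the limitation? If I take 50 mmol per litre per hour, a 40 mL culture consumes 0.1 mmol of oxygen during a three-minute closure. The headspace holds about 1.7 mmol, so the driving force drops by around 6 percent before being restored. With a doubling time near an hour, that advances the corner by about five minutes, which hardly matters here.

I also wonder whether the readings are too sparse, but three per doubling should define the rise and place the corner within about twenty minutes. Lag can vary between days, and one night cannot measure that variation. Still, the inoculum density, temperature, shaking and fills are the usual ones, so this is a representative run for the estimate they want. The sterile blank covers instrument drift.

I am confident that none of these alternatives is likely to mimic the fill dependence or shift the answer by an hour. They should go ahead with the paragraph as written.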